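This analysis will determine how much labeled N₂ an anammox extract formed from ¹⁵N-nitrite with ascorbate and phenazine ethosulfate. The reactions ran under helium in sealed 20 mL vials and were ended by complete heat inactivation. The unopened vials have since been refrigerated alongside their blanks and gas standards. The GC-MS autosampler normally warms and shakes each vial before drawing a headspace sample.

We will use the normal autosampler program, including shaking. Agitation is a concern while anammox extract is reducing nitrite, because it has been seen to lower activity, and that stage is best run standing still. These reactions have already been inactivated, so there is no enzyme activity left to lose. Shaking now simply helps the gas equilibrate between liquid and headspace. Samples, blanks and standards will receive the same temperature and mixing time. We will calculate headspace N₂ from the standards, add the dissolved share using Henry's law, and subtract the blank.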